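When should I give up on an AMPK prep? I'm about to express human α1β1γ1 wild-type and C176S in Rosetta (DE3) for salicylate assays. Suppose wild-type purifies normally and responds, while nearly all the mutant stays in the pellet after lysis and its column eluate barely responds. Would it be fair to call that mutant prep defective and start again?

Weak salicylate responses can come from sound enzyme or from failed preparations. Soluble, intact bacterial C176S lacks detectable β1-Ser108 phosphorylation, so it is expected to respond poorly despite being functional. That material deserves a test with A-769662 plus AMP, and matched phosphorylation before comparison. Your mutant, though, would be in the pellet. Insoluble protein is a failed prep whatever the state of Ser108. So yes, call it defective, verify the plasmid, check that lysis was complete, and repeat the expression with cooler, gentler induction.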